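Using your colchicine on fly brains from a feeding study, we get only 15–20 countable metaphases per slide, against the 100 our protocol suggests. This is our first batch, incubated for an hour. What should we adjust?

I'd first check the larvae and the squash, since an hour in colchicine is normally enough. Use large, actively crawling third instars from uncrowded vials, and compare with larvae on standard food, because experimental diets can reduce neuroblast division.

Then look at your existing slides. Plenty of unreadable mitoses means a spreading problem, so try 10 minutes in 0.5% sodium citrate and a firmer squash without sliding the coverslip. Frequent anaphases mean incomplete arrest, so make fresh 10 µM colchicine in 0.7% NaCl and protect it from light. If mitoses are simply scarce, extend to 90 minutes at 25°C for all groups. Much longer overcondenses the chromosomes.

Check whether the protocol's 100 assumes several brains per slide. Your current slides are still usable, and extra larvae will make up the numbers.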